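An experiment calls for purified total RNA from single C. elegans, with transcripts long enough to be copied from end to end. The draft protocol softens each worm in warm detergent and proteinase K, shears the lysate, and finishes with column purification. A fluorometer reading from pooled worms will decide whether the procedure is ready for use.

**Would a good reading validate this protocol?**

No. Warm digestion can substantially fragment RNA while leaving its quantity unchanged. Integrity must be checked separately, by capillary electrophoresis of pooled material.

**Would stronger shearing after the incubation help?**

It would not, because the damage probably happens during slow lysis, before nucleases are inactivated.

**What should replace the draft procedure?**

Put each undigested worm into guanidine-based RLT buffer with 1% beta-mercaptoethanol, bead-mill immediately, and column-purify the cleared lysate. Pilot two 2-minute runs at 20–30 Hz. Expect about as much RNA, essentially intact.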